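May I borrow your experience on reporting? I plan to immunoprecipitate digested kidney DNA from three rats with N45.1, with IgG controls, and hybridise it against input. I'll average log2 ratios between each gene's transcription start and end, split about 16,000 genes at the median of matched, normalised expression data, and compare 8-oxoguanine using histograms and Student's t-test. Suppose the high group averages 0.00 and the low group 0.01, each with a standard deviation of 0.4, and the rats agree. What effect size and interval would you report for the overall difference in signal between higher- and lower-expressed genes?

Let's see, a median split gives about 8,000 genes per group, and the difference, high minus low, is −0.01 log2 units. Its standard error is 0.4 times the square root of 2/8,000, or about 0.0063. That gives a 95% margin of 0.012, a t statistic of about 1.6 in magnitude, and p near 0.11. Dividing the difference by the standard deviation gives a Cohen's d of −0.025, so your histograms will lie almost on top of each other.

Does it matter that neighbouring genes share chromatin surroundings and aren't fully independent? That would make the interval somewhat too narrow. But even if the effective number of genes were only a quarter of the total, the interval would merely double, to roughly −0.035 to +0.015, still within about 2.5% of equal signal. The rats agree, too, so the average isn't hiding opposing results. The conclusion would be the same.

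I'd report a mean difference of −0.010 log2 units (95% confidence interval across genes, −0.022 to +0.002), with d = −0.025 (−0.056 to +0.006), and show the three rats' differences alongside. That is a high-to-low signal ratio of 0.993 (0.985 to 1.002). In words, higher- and lower-expressed genes have essentially the same average 8-oxoguanine signal.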